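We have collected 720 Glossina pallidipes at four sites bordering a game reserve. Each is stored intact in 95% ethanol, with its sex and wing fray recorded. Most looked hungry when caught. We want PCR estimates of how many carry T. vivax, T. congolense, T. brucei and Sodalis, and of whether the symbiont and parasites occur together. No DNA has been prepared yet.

A trypanosome band arises from either infection or leftover food. With meals f days apart, an average of w/f meals falls within a detection window of w days. If a small proportion q contains parasites, leftovers make about q × w / f of flies positive.

Take q = 0.04 and f = 4. The reported abdominal window of up to eight days gives about 8%, and looking hungry is no protection. The head's 24-hour window gives 1%.

It follows that you should extract the head plus proboscis, removed with a fresh blade, and exclude the abdomen. All four organisms remain detectable there, including T. brucei at rates well above those expected from dissection.

Freeze, crush and column-purify each head. Run ITS1 PCR for trypanosomes and haemolysin PCR for Sodalis, checking negatives for tsetse DNA. Fit a logistic regression for each parasite on Sodalis, sex, age and site.

Report the results as a proxy that misses midgut-only infections and cannot establish transmissibility. The windows are provisional, so examine some paired abdomens, whose extra positives may be residue or immature infections.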